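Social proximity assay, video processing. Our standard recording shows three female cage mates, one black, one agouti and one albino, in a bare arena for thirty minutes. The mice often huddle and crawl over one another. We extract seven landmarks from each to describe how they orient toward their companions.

1. Create a single-animal DeepLabCut project (`multianimal=False`), because it predicts every point. Multi-animal mode drops points in huddles, and more labeling barely helps.
2. Define 21 parts, such as `agouti_nose` and `albino_nose`, so that coat color supplies identity.
3. Label all three mice, including many huddles, so the network learns contact.
4. Compare modes on held-out huddles, since gains vary. Divide correct points by all hand-labeled points, so omissions count.
5. Inspect jumps and delete absences, because even a missing mouse receives coordinates.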